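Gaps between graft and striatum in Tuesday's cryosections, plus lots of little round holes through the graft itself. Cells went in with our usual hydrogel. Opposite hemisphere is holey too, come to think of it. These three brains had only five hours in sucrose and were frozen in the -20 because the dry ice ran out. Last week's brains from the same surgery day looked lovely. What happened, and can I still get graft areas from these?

That's almost certainly ice crystal damage from short sucrose and slow freezing, given the holes in the opposite hemisphere. The gaps probably opened then too, since watery hydrogel separates easily from tissue.

You can get rough areas where borders are clear. Trace the graft's own labeled edge, including small holes but excluding the gap. Flag these three and keep them out of the main comparison and any integration scoring. Refreezing won't repair them.

Next time:

1. After fixation, leave brains in 30% sucrose at 4°C until they sink, usually one to three days.
2. Blot, embed in OCT, and freeze in isopentane at about -50°C or on powdered dry ice.
3. Store sealed at -80°C.

If the dry ice runs out again, brains can wait several days in cold sucrose.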